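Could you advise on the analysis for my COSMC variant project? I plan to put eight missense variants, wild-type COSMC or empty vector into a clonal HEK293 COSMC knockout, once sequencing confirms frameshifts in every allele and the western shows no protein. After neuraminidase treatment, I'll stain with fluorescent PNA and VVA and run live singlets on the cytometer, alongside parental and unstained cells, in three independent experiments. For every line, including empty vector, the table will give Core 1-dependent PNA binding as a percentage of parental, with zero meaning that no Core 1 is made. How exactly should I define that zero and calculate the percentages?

The zero must represent the PNA signal of cells that make no Core 1. Unstained cells cannot supply it, since they omit nonspecific binding and binding to other terminal galactoses exposed by neuraminidase. Empty-vector cells include those contributions and seem the natural choice, especially once sequencing and the western make surviving COSMC unlikely.

However, COSMC is the chaperone, and the enzyme, C1GALT1, is still encoded in those cells. Most of it should misfold without COSMC, but a small active fraction could leave some Core 1. Whether this happens in this clone is uncertain, and none of the planned controls would settle it. Strong VVA staining shows abundant Tn, which can coexist with residual Core 1. Subtracting empty vector would force its table entry to zero by arithmetic and understate weak variants.

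A defensible zero therefore needs loss of the enzyme itself. Use a validated C1GALT1 knockout in the same HEK293 background, treated with neuraminidase and stained alongside the other lines in every experiment.

For each line, take the median PNA fluorescence of live singlets on a linear scale and subtract its own unstained median. Using those corrected values, calculate 100 × (sample minus C1GALT1 knockout) / (parental minus C1GALT1 knockout). Do this within each experiment, then report the three values with their mean and spread, without clipping negatives. The percentages describe lectin binding, which need not be proportional to glycan abundance. Empty vector then receives a measured value like every other line, and serves as the comparison for rescue, while the C1GALT1 knockout defines zero.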